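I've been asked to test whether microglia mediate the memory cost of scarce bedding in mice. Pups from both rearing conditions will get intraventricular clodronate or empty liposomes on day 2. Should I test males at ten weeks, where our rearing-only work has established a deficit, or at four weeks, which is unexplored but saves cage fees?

My baseline mice will receive something that the cells under study eat. A control that disturbs those cells may let an otherwise silent insult do damage, and removing them would erase the joint effect.

Empty liposomes can alter microglia in newborn rats. In mice that's only a suspicion, and the behavioral consequence is a hypothesis in both. Still, at four weeks I could credit bedding with a deficit that also needs the injection, then overstate the microglial role when clodronate prevents it. At ten weeks I know that bedding suffices.

So I'll take ten weeks, which shrinks the concern. To see whether delivery inflates the deficit, I'll include saline and uninjected groups under both rearing conditions. I'll look for a similar bedding effect in all three controls, and a smaller one with clodronate.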